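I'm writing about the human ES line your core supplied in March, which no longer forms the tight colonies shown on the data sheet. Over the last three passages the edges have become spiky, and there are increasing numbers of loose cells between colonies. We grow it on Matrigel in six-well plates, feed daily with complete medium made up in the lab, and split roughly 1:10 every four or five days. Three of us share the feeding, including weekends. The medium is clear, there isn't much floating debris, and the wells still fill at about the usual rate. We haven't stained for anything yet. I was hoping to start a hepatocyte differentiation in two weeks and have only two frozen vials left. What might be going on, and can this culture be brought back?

This sounds like early differentiation, which is usually recoverable. I would suspect weakened FGF2 first. Make fresh medium with new growth factor aliquots, warm only each day's portion, and confirm weekend feeds. Next, check for overgrowth or over-trituration, and try fresh Matrigel. Also check that nobody is adding Y-27632 to routine feeds. Continued exposure, especially above 10 µM, can loosen junctions without differentiation, and colonies should tighten once it is withdrawn.

Pick the best compact colonies, or passage as clumps with 0.5 mM EDTA, at about 1:6. Run one well in commercial medium, since improvement only there implicates yours. Stain a spare well for OCT4 and test for mycoplasma now. OCT4-negative loose cells support differentiation, while positive ones suggest a medium or matrix effect on shape.

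If two passages don't restore tight colonies, thaw one vial into fresh reagents and bank from it. Start hepatocytes only once cultures are over 90% OCT4 positive, even if that means a delay.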